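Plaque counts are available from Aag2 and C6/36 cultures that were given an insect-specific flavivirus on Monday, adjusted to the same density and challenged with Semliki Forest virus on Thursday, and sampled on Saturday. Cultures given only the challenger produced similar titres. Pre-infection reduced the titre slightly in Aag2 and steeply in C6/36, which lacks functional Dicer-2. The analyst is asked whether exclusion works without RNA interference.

A harvest titre arises from the number of cells still producing virus and the amount each releases. Approximately, titre is proportional to N × y, where N counts productive cells and y is their average yield.

The fold reduction is therefore (control N / pre-infected N) × (control y / pre-infected y). True exclusion can raise either ratio. So can injury, which kills some cells and weakens the survivors. Titres alone cannot separate these causes, and injury from the first virus is especially plausible where RNA interference is missing.

Thursday's adjustment fixes only the starting count. The matching controls describe only the numerators. Neither tells us the condition of pre-infected cells on Saturday.

That missing measurement defines the procedure. Carry both lines to Saturday with the first virus alone, examine them, and compute MTT signal as a percentage of each line's mock. Report it alongside log10 of the fold reduction. Unless both remain comparably healthy, these data cannot show that RNA interference is dispensable. Some real exclusion may survive in C6/36, but failing cultures cannot tell us how much.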